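Anyone finding coarse powder in a cryogenic mill at top speed might conclude that the dried root needs more grinding. In fact, a slower setting can give finer powder, and extra time at full speed does not close the gap. The magnetic drive may be reversing before its impactor lands a full blow.

The general point is that effort and result rise together only over a limited range. Past that range, the natural response to a disappointing yield leads away from the solution.

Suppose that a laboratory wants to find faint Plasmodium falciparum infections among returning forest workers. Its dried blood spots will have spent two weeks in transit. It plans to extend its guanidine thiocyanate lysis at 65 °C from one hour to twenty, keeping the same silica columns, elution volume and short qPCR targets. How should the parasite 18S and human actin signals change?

Lysis time is the laboratory's speed dial, and recovered parasite DNA its fine powder. The mill suggests that there may be a peak, but cannot locate it or explain it. Nor does the mill prepare us for two products moving in opposite directions. Expect the human signal to strengthen somewhat, while the parasite signal weakens or vanishes. The evidence comes from laboratory-made spots and the cause is unknown, but the danger is that infected workers will test negative in apparently excellent extractions.

The laboratory should keep its one-hour lysis, going to two only for a long target such as the kelch13 gene, and purify immediately. Each batch needs a blank and a spot containing a known, small number of parasites. If that spot tests negative, the workers' negatives cannot be trusted, whatever the human control says.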